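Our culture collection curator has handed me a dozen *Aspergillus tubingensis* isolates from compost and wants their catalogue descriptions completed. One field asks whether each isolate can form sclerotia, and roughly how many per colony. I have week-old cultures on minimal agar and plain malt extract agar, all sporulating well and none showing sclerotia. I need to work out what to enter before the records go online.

I shouldn't enter "cannot" yet. The related *A. niger* can look just as barren on routine agar and still form abundant sclerotia when given Triton X-100, so my plates may be underestimating these isolates.

My starting point will be the *A. niger* recipe, which is malt extract agar with 1% (v/v) Triton, 25–100 conidia per 9 cm plate, and six days at 30°C. These must be new plates, and I won't base them on minimal or complete medium, where induction fails in that species.

I can't assume the recipe transfers. To check, I'll try 0, 0.05, 0.1, 0.5 and 1% Triton in both malt extract and oatmeal agar, with a responsive *A. niger* alongside to show that each batch works. I'll examine margins under the stereomicroscope on days 6 and 14, recording colony size and sclerotia per well-separated colony over about three runs.

Positive entries will state the medium and detergent concentration, without implying fertility. An isolate that grows well but stays bare will be listed as "not observed under these conditions".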